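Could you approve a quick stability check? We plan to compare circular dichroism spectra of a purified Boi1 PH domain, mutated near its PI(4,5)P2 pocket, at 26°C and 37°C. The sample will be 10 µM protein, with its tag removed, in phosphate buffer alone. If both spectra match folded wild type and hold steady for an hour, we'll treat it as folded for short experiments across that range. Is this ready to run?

A fusion tag could swamp the signal, but yours will be gone.

I did pause over judging a range by its ends, which misleads when the harsher condition also summons help for the protein. Yeast carrying some Boi1 pocket mutations fail at 35°C and grow at 37°C, possibly because hotter cells contain more PI(4,5)P2. That is why growth screens need an intermediate plate from the outset.

Such compensation, whatever its mechanism, needs a cell that responds to heat. Your cuvette holds only protein and buffer, with nothing to make lipid or any other helper. A domain that stays folded at both ends can be expected to be folded between them.

Go ahead with your two temperatures, the buffer blank and the wild-type comparison. This measurement needs no 35°C point.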